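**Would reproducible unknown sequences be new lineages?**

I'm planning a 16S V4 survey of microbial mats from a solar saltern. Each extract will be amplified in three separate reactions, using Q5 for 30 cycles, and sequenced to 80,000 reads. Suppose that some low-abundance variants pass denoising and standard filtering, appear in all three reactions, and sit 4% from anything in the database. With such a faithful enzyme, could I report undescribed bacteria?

**Best answer:** Your argument eliminates one source of false results and then accepts whatever remains. That fails if a separate process can produce the same appearance, particularly one that recurs whenever the procedure is repeated.

You're right that scattered copying mistakes are unlikely to explain a 4% difference. But a strand abandoned partway along one organism's gene can be completed on another's, creating a chimera distant from both parents in a single event. The same abundant parents are present in all three reactions, so the same hybrid can recur. Your tally of novel lineages would err upwards, and those observations alone wouldn't establish any of them.

Low base error says little about chimera rate. Under conditions like yours, a reasonable starting guess is 8% chimeric reads for Q5 and 1% for AccuPrime, which miscopies twice as often. Those figures have a narrow basis, and the reason for the gap is unknown. Denoising deals with most miscopying, but passing a chimera caller is weak reassurance.

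Before the survey, put a mock community and a few mat extracts through Q5, KAPA HiFi and AccuPrime, including lower cycle numbers. Use the mock's known sequences to measure chimeras and the share your caller overlooks. Then amplify the mats with the enzyme that best combines scarce chimeras, low denoised error and workable yield.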